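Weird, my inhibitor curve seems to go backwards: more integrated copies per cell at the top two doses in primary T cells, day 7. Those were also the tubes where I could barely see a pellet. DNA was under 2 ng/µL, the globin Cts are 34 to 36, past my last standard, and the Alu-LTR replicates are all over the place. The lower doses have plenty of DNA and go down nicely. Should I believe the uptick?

No, I wouldn't believe it. Most likely the top doses killed the cells or stopped them expanding, leaving too little DNA to measure. Copies per cell is a ratio, and your globin denominator is extrapolated, with each cycle of error shifting the result twofold. Alu-LTR also gets erratic with few templates, since only integrants near an Alu amplify well.

Report those doses as not quantifiable and fit the lower ones, noting if the bottom plateau is undefined. Check whether those overlap with any toxicity before quoting an IC50.

The quickest check is a viable cell count across the doses, including untransduced cells and matched DMSO. Losses with drug alone mean compound toxicity, while losses with DMSO mean you need a stronger stock. If counts are fine, suspect lost pellets or poor extraction. You can also dilute your vehicle DNA to the same globin Ct and run six replicates. Similar scatter or inflation shows that low input alone can explain it.

Next time, hold DMSO constant at 0.1% or less, count on days 3 and 7, and add doses just below the troublesome ones. Pool sparse wells, elute in about 30 µL, and load equal DNA, rejecting anything outside your standards. I'd only pursue the uptick if it persisted in healthy cultures with adequate DNA, ideally confirmed by ddPCR. In that case, compare with Alu-LTR at day 3. Cells expressing the vector may be outgrown, so a drug that also silences proviruses can leave more copies by day 7 despite reducing integration.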